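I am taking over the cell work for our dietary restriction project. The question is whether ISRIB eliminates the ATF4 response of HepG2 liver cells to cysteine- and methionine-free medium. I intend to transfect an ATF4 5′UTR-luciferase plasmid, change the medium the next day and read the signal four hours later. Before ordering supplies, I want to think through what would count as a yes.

Normally I'd accept baseline luminescence from a reporter checked under ER stress, but that can overstate suppression during starvation. In HEK293T cells, ISRIB blocks both readouts under ER stress, whereas after cysteine/methionine withdrawal the weak luciferase increase disappears and some induced ATF4 persists. I can't assume the two agree in HepG2.

So I'll order an ATF4 antibody and blot my own cells at four hours, fed and starved, plus or minus drug. Tunicamycin with and without ISRIB will check potency. My answer will be yes only if the starvation-induced protein increase disappears too.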